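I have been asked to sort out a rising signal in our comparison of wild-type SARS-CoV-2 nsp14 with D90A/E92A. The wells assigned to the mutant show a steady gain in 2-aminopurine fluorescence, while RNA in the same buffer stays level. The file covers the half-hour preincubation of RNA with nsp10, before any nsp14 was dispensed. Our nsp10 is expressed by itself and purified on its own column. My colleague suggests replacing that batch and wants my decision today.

My first thought is whether the mutant could be responsible. That deserves attention when D90A/E92A and nsp10 share a well, because the pair may retain slow activity. Labs have mixed results on this, so it has to be checked locally by running each subunit alone and then both together.

These readings, however, were taken before nsp14 went in. The well labels only describe what would be added later, and residual catalysis by an absent protein cannot explain anything. Nsp10 is not itself a nuclease, and the level RNA trace argues against dirty buffer or instrument drift. The ordinary explanation, an RNase in the nsp10 stock, is the sensible one.

I will tell my colleague to go ahead. We will set that batch aside and prepare another with clean reagents. I will incubate the replacement with RNA at its working concentration for the full assay duration, beside an enzyme-free blank. Once those traces agree within our noise, we can restart the comparison. Today's file says nothing either way about the mutant's activity.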